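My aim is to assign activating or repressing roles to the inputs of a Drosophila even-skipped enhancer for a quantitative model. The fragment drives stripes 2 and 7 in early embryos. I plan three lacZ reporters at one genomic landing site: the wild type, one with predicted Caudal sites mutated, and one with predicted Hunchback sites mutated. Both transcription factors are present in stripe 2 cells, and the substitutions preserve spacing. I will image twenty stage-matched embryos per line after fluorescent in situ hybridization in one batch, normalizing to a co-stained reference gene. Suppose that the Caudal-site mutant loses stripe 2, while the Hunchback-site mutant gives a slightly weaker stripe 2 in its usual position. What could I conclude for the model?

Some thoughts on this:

It is tempting to call Caudal a strong activator and Hunchback a weak one, but each mutant reports what a set of sites does while the other inputs remain. Losing stripe 2 fits the removal of an activator. It fits equally well if Caudal normally prevents a repressor from working. Hunchback is a real candidate, since it is abundant in stripe 2 and represses the stripe 3 and 7 enhancer of the same gene.

Suppose Caudal neutralizes bound Hunchback while Bicoid and Zelda supply the activation. Removing Caudal sites releases Hunchback repression, and the stripe disappears. Removing Hunchback sites changes little, because that repression was already neutralized. The slight weakening could reflect a small positive contribution from Hunchback when Caudal is present, or damage to neighboring sites. Both accounts therefore predict your results, yet they require different model terms. They diverge when both sets of sites are gone, since a missing activator leaves the stripe absent, whereas removing the released repressor brings it back.

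The substitutions could also affect the wrong protein. Caudal and Hunchback both recognize AT-rich motifs, so their sites can overlap, and an edit could destroy or create a site for another input. Preserving spacing does not prevent that.

Technical variation is much less troubling. The shared landing site, stage matching and single normalized batch remove the main artificial differences. With, say, twenty percent variation between embryos, twenty per line gives a standard error near six percent on a difference, which could blur slight weakening but cannot explain a vanished stripe.

You could conclude that the mutated Caudal sites are needed for stripe 2 in this fragment, but I am confident that these three lines cannot establish either factor as an activator. Before fixing the signs, add a double-mutant reporter and screen all substitutions for unintended motif changes. A restored stripe would support Hunchback repression counteracted by Caudal, while continued absence would favor Caudal activating independently of Hunchback.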